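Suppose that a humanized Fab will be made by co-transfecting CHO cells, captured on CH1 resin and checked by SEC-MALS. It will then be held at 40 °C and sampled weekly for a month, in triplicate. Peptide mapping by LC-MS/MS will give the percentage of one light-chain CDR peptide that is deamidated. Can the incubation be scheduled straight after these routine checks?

The starting material is accepted on its size, and relatives of similar size go uncounted, much as a slightly clipped histone merges with the intact band on a gel. Some humanized heavy chains are indeed secreted as Fd (VH-CH1) homodimers, which resemble Fab in capture, SEC-MALS, gel pattern and melting temperature. This batch could contain them.

To distort an answer, however, the dimer must enter the calculation, as it does when total protein is taken for active Fab. Here both numerator and denominator come from light chain, which the dimer lacks. Start the incubation as scheduled, and at each time divide the deamidated peptide by the sum of its deamidated and unmodified forms.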